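Metal reconstitution is meant to give a stripped protein its metals back. With the enzyme SOD1, you add copper and zinc, and both metal content and activity recover. Meanwhile, its free cysteines may have been oxidised, which neither test detects. If it then refuses to aggregate, you credit the metals, although the oxidation is possibly responsible.

Notice that proving the intended change happened tells you little about what else the same conditions did.

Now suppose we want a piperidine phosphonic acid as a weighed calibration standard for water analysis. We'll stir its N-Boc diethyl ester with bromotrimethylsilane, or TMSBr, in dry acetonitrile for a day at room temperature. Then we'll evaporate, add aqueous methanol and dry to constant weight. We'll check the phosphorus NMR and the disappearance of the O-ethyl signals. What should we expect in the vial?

Our two checks, like metal content and activity, watch only the intended chemistry. Our overlooked cysteine is the piperidine nitrogen. Ask yourselves where the ethyl groups went. They became ethyl bromide, and sat beside that nitrogen as it lost its Boc. So the vial may contain some N-ethyl compound despite passing both checks. I can't tell you how much, but it would weaken our standard and make our water samples read high.

You might object that we added no base. Unfortunately, dry silyl deprotection needn't make enough acid to prevent alkylation, even at room temperature. Include 3-mercaptopropyl silica and triethylamine from the outset, the base presumably helping the thiol catch ethyl bromide. Three to four equivalents of thiol and six of base, with about five of TMSBr, is a reasonable first attempt. Filter, hydrolyse and remove the triethylammonium salts. Then, before weighing out any standard, look for an extra 28 mass units and an N-ethyl methylene near 3.2 ppm.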